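A hasty reader of a flat binding-sensor trace would conclude that two proteins do not interact. Yet a purified protein can pair with itself, probably burying the site that its partner needs. Binding then appears once a brief acid pulse splits the pairs. In general, material that is already assembled may conceal what it can bind.

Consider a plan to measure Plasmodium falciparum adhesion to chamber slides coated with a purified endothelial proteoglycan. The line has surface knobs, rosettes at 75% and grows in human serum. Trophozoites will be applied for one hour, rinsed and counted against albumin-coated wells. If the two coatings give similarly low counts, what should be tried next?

These cells, too, are offered as assemblies, whose inner surfaces cannot reach the target. The rosette corresponds to the protein pair, and the infected cell's surface to the buried site. Surrounding red cells probably obstruct contact, so a useful receptor could be rejected.

Splitting the assembly, however, does not work here. Disrupted rosettes reform immediately, purified mature cells aggregate, and heparin can block adhesion itself. The alternative is to begin with rings, which do not yet rosette. Results on endothelium vary between laboratories, and any benefit on a coated slide remains a suspicion.

To test it, add 500 µL of unpurified, synchronised rings per well at 5% parasitaemia and 1% haematocrit, without heparin. Incubate overnight at 37°C in 5% CO₂, and confirm maturation by smear. Include a trophozoite start and albumin controls. Since attachment is likely to be fragile, rest every slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes, letting unbound cells fall away before fixation.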